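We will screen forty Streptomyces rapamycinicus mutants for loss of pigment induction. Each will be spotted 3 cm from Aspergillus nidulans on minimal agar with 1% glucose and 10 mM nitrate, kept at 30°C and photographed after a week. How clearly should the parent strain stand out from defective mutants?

Review: Your responders can multiply while their signal source stays small. When more takers share one supply, each gets less. In reconstituted DNA repair, a mismatch sensor suppresses a polymerase's activity, possibly by taking the clamp that both use.

Here the hyphae may similarly divide the inducer among themselves. Even minimal agar supports dense mycelium that barely colours, so expect the parent to resemble defective mutants.

Keep the fungus sparse by adding no carbon or nitrogen to the bulk agar. Cut two 15 mm wells, fill one with your minimal agar for the fungus and the other with M79 agar for the bacterium, and inoculate these plugs. Before screening, confirm that the parent yellows the thin mycelium facing it and that the fungus alone stays uncoloured.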